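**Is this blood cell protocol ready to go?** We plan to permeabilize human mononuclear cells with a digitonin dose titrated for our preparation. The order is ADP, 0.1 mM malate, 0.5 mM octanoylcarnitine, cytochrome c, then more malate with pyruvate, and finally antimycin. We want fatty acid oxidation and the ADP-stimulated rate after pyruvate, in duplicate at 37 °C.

**Best answer:** Detergent damage is what most people would query, but you've titrated the dose, and cytochrome c will flag leaky outer membranes.

You are stacking fuels in one chamber, so each later reading depends on the earlier additions doing no harm. Anything inhibitory would be carried forward and make the cells look weaker than they are.

Octanoylcarnitine does have such a record: added to these cells during uncoupled respiration, it can lower flux, for unknown reasons, so that electron transfer capacity is underestimated. But you never uncouple, and both your endpoints are ADP-stimulated. Early addition under those conditions works in blood cells, and coupled rates on pyruvate and malate are comparable with or without it.

Run it as written. Subtract the low-malate flux from the flux after cytochrome c for fatty acid oxidation, then read your second endpoint at the plateau after pyruvate.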